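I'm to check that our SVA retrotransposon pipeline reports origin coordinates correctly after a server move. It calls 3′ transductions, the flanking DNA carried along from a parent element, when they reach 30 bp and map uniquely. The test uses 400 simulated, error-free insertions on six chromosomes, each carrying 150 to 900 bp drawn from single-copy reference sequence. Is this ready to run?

Two fixed gates stand ahead of any inspection, which makes me pause. Such gates lose a whole class whenever some true cases lack the property demanded. With natural SVAs they do: transductions can be about 9 bp, often only the parent's target-site duplication, and longer ones can also match sibling insertions.

But that loss needs short or multiply matching segments in the input. Our shortest is five times the floor, and every one comes from sequence that occurs once.

So I'll run it unchanged, keeping the 30 bp minimum and unique mapping, and compare the reported origins with the simulated coordinates. All 400 should agree.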